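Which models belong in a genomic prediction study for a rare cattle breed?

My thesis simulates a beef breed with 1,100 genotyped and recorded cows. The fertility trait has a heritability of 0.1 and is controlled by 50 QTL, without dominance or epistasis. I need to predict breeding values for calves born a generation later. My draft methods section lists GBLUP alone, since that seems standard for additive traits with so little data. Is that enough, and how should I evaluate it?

Add a tuned random forest, and test both models across several QTL numbers. With about 50 QTL, a forest can beat GBLUP even under strict additivity, and 1,100 cows at a heritability of 0.1 are favourable conditions for it. A few of your loci will account for much of the genetic variance. Trees can target their neighbouring markers, whereas GBLUP starts by treating every marker alike.

1. Simulate 50, 100 and 5,000 QTL. This factor matters most, because the forest sheds a little over 0.1 in accuracy across that range while GBLUP is nearly unaffected. Expect a small win at 50, none by about 100, and a loss at 5,000.
2. Cross those settings with a larger reference population and a heritability of 0.5 as well as your current values. Make the smaller QTL and cow sets subsets of the larger ones.
3. Tune settings such as markers tried per split and minimum node size on a replicate that you then set aside.
4. Fit both models to the same 20 or so fresh replicates, and correlate predictions with the calves' true breeding values.
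5. Subtract GBLUP's accuracy from the forest's within each replicate, and give the mean difference and standard error for every scenario.
6. Regress true values on predictions. GBLUP's slope should be near one. The forest's will probably exceed one, because it understates differences even when it ranks well.

Do not discard a run because the forest predicts calves better than training cows. It fits the cows' residual noise, and retraining on true breeding values should reverse the pattern.

The support for these cutoffs is a single simulation design, so your marker panel and linkage disequilibrium may move them. Before advising real breeders, check whether the top genomic regions explain enough variance to make 50 QTL believable. Try Bayesian variable selection as well, since it might outperform both models.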